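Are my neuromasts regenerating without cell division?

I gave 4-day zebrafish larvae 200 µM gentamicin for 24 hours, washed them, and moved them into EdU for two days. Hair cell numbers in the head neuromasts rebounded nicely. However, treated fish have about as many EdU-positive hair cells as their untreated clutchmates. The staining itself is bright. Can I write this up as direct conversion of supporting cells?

Not yet, because your EdU may have arrived too late. Repair starts as hair cells die, and the burst of division comes some 12 to 21 hours after acute injury. Your fish were still in gentamicin then. Any precursor that had completed its last S phase before the wash makes unlabeled hair cells, however long you supply EdU. Ordinary growth, meanwhile, labels your controls.

Repeat with 500 µM EdU in the gentamicin bath for the entire day, alongside clutchmates in EdU alone. Fix a subset at the wash and give the others 48 hours in plain medium. Stain for otoferlin, EdU and nuclei, then count double-positive cells in stacks of matched neuromasts, taking one mean per fish. Check regrowth separately by subtracting the group's mean hair cell count at the wash from the final counts.

This explanation is likely, but direct evidence is thin, and it does not imply that division ends at washout. Run your old schedule in parallel. If only the earlier pulse reveals an increase, timing was the problem.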